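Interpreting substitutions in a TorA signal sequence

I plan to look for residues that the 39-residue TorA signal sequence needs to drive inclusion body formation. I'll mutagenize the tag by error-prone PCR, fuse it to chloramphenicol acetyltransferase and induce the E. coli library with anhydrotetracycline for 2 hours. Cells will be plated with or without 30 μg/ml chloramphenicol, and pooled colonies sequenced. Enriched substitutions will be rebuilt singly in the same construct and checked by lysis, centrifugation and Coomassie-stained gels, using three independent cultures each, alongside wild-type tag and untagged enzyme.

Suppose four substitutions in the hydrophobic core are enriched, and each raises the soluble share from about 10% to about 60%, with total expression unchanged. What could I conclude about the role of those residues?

The first consideration is whether the selection saturates. A Coomassie-visible fusion represents very roughly 100,000 or more copies per cell, so even 10% solubility leaves around 10,000 copies of an efficient enzyme. That could protect wild-type cells at 30 μg/ml chloramphenicol and weaken enrichment, although dilution during colony growth would reduce the protection. Weak selection would mainly cause useful substitutions to be missed. It cannot explain the behaviour of four rebuilt variants whose solubility was measured directly.

A second possibility involves export. The hydrophobic core also serves Tat targeting, and the enzyme needs cytoplasmic acetyl-CoA, so blocking export could improve resistance without affecting aggregation. However, the gels show half of the total protein changing fraction, roughly 50,000 copies or more per cell. Native Tat capacity is readily saturated at this expression level and probably handles only a small share. Moreover, retaining more fusion in the cytoplasm should, if anything, favour aggregation. Altered export could contribute to enrichment, but is a poor explanation for a sixfold rise in soluble protein.

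The effects might also depend on the reporter, since this enzyme is a trimer whose folding and assembly compete with aggregation. The partner could well influence the exact percentages. Yet its sequence is identical throughout, total expression is unchanged, and the untagged control shows how much it aggregates alone. Provided that control is largely soluble, four separate changes clustered in one hydrophobic segment are most simply explained by a less aggregation-prone tag.

The supported conclusion is that these core positions are important for efficient ssTorA-driven inclusion body formation in this fusion. Each substitution lowers the insoluble share from about 90% to 40%, weakening aggregation without abolishing it. Hydrophobic association is a plausible mechanism, especially if the replacements are polar or charged, but the data do not establish that the original side chains are uniquely required. A second fusion partner would be needed only to extend the claim to other proteins.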